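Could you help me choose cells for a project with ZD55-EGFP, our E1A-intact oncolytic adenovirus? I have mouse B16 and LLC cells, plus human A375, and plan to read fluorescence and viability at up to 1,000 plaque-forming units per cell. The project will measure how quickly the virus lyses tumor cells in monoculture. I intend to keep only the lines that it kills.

Your selection rule fits the project. It would mislead you in an immune study, because B16 exposed to ZD55 makes E1A and responds strongly as an injected tumor in immunocompetent mice despite looking uninfected in culture. You are timing direct lysis in monoculture, however, and a line that survives gives you nothing to time.

1. Seed the three lines in replicate wells, with mock-treated wells for each. Use A375 as the permissive control.

2. Apply your dose series, and record fluorescence and viability daily for several days.

3. Compare each line with its own mock wells. Confirm apparent killing with a membrane-impermeant dye, so that slower growth is not counted as lysis.

4. If A375 fails to fluoresce and die, check the virus stock and assay, and repeat.

Expect essentially no killing of B16, even at your highest dose. You need neither an E1A blot nor a mouse pilot, since neither would make surviving cells a model of lysis. Drop the lines that are not killed and measure kinetics in the rest.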